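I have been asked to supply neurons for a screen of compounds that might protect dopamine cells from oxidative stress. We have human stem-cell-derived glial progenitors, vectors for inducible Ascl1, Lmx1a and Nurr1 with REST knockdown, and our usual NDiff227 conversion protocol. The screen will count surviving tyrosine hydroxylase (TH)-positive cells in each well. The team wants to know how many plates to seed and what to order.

My plate estimate depends on how many TH-positive cells each well holds before treatment, since sparse counts would bury any protection in noise. That makes the medium my first decision. Our protocol supplements NDiff227 with CHIR99021, SB431542, LDN193189, Noggin and valproate. Fibroblasts benefit from CHIR99021, in an N2-supplemented DMEM/F12:Neurobasal base, but our glia should give roughly twelve times the usual TH efficiency in B27/Neurobasal with all five additives left out.

I will start 2 µg/mL doxycycline the day after transduction and keep it on. On day 3, I will move the cells into B27/Neurobasal with our normal GDNF, NT-3, LM22A-4 and dibutyryl-cAMP.

The evidence behind this is limited, so I will pilot both media on independent batches. At day 14, I will count TH-positive cells per well and among TAU-positive neurons, because TAU alone could make the media look equivalent. Leftover glia will keep dividing, which calls for Ki67 and GFAP stains too. I will size the order from the pilot's TH counts and their variation between wells.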